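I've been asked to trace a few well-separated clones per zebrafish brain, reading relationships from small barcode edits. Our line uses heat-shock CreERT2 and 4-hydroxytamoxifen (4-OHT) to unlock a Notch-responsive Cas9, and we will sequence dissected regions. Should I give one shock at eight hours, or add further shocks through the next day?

A brief trigger applied to a whole embryo makes me wonder about the cells it misses. These distort a result when they are counted as true negatives. In this kind of recorder, one shock edits only about a fifth of brain barcodes, so a census of Notch history would come out low. That job calls for an early shock and 16 short pulses.

But I want only a few clones, and an unedited cell simply stays out of my trees. Sparse labelling is what a single pulse is good for. Heavy cycling would favour deletions across several target sites, erasing the small marks I need, and give more opportunities for unrelated cells to acquire identical edits.

I'll give one 35-minute shock at 37°C at eight hours, incubate overnight in 10 µM 4-OHT at 28.5°C, then wash and raise the fish as usual.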